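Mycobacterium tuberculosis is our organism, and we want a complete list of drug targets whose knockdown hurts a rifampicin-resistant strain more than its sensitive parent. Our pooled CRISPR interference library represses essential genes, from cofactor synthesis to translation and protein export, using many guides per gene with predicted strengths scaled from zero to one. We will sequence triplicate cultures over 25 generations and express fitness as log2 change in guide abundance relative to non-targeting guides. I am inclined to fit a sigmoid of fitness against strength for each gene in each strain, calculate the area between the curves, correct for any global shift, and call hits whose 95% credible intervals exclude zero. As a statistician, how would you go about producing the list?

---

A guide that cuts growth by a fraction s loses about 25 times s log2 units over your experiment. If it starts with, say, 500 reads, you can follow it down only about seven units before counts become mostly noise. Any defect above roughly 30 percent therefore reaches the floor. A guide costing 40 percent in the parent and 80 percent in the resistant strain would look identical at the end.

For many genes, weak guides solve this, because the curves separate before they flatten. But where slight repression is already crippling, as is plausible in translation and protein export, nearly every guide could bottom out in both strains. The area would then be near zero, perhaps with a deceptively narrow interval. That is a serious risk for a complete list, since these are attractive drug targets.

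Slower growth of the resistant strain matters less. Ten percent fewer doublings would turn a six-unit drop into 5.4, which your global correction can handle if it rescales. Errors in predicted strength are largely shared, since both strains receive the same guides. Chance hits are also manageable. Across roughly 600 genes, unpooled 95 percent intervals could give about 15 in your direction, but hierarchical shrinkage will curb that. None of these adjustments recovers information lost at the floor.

But is all the information lost when nearly every guide bottoms out? The few still measurable will mostly be the weakest, and they are exactly where increased sensitivity would show. Integrating across all strengths mixes their signal with a long stretch where the curves cannot differ. Earlier sampling would not entirely cure this, because guides that stop growth in both strains look alike at any time. The direct solution is to ask separately whether the curves differ where they begin.

I would produce the list from two scores, your area and the resistant-minus-parent difference in fitted fitness at zero predicted strength. Leave that intercept free, retain flat depleted curves, and apply shrinkage and global correction to both scores. Report the union at a joint five percent false discovery rate, noting which score found each gene. Inspect intercept hits for agreement among several adequately counted guides, and keep genes saturated throughout in both strains as unresolved candidates. The dilution follows from arithmetic, but how many targets it hides here remains uncertain.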